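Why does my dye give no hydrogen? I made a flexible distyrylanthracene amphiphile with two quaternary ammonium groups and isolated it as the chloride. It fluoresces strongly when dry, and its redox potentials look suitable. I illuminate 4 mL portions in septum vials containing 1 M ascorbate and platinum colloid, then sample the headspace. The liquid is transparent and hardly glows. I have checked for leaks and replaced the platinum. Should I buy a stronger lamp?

Your dye is probably dissolved, and more light would mainly bleach it faster. It needs aggregation to restrict its motion. Molar ascorbate will not reliably salt it out and can actually dissolve it. The anion's identity is what counts here: iodide and hexafluorophosphate pair well with these headgroups, whereas chloride, bromide and nitrate are much weaker triggers. Merely switching to the dye's iodide salt may not supply enough.

1. Titrate sodium iodide into the dye in your actual donor solution. Find where fluorescence quantum yield rises and levels off, and confirm particles by microscopy. Repeat this whenever you change the medium.

2. Start with 0.1 mM dye in 1 M ascorbic acid at pH 4. Add 3 nm platinum nanoparticles to about 8 µM platinum. Then add 25 µL of 1 M sodium iodide per millilitre of final mixture, which is 100 µL in your 4 mL, adjusting to suit the titration. Platinum still evolves hydrogen under these conditions.

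3. Let the aggregates form quickly, and give every batch the same temperature history. Do not heat and slowly cool them. Annealed crystals can be roughly ten times less active while remaining fairly bright, probably in part because they expose less surface.

4. Purge with nitrogen, stir under white light at 100 mW/cm² and sample the headspace over about four hours.

5. Alongside it, run an identical vial with water replacing the iodide solution. It should give little or no hydrogen.

6. Filter a reacted suspension. Test the filtrate and the solid, resuspending the latter in fresh medium containing iodide. Activity should follow the solid.

The concentrations and annealing penalty rest on few replicates within one dye family, so trust your own titration and controls. Other dyes need other treatment: carboxylic acid headgroups can assemble in acid, and rigid, planar dyes may benefit from greater crystalline order.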